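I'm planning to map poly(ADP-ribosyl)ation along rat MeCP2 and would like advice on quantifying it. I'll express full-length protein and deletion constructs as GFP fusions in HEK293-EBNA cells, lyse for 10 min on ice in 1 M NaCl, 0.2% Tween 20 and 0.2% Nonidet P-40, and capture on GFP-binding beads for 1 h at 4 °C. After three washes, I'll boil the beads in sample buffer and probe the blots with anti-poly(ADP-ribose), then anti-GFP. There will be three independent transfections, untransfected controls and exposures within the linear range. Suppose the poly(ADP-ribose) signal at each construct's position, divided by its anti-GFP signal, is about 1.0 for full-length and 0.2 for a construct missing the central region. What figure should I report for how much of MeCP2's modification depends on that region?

The straightforward figure is about 80%, since the modification per molecule falls from 1.0 to 0.2. Dividing by anti-GFP accounts for differences in expression and recovery, and the high-salt extraction helps strip away associated proteins.

Could some of the signal be on GFP itself? Untransfected cells would not reveal that, but your deletion construct already sets a limit. It carries the same tag and gives only 0.2, so a tag contribution common to both constructs cannot exceed a fifth of the full-length signal. Even if all of that residue were on GFP, subtracting it would raise the region's share toward 100%. For the tag to explain the difference, it would have to be heavily modified only when the central region is present, which is unlikely for a compact, folded protein that is not a notable PARP substrate.

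Report that deleting the central region reduces the normalized poly(ADP-ribose) signal by about 80%, with the spread across your three transfections. Roughly four-fifths of the detectable modification depends on that region.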